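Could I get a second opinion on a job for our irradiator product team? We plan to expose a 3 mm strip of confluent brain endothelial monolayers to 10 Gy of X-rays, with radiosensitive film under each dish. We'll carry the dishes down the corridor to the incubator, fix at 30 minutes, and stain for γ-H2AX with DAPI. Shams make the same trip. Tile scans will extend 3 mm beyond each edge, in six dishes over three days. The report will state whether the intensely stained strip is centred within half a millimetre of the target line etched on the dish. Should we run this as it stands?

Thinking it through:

The report concerns beam position, inferred from the centre of a stained strip relative to an etched line. For that to work, damage must mark the cells where the dose landed, and those cells must stay put. A dose of 10 Gy should give strong γ-H2AX at 30 minutes, near the peak of the response, and a confluent, attached monolayer will move negligibly against a 500 micrometre tolerance.

The corridor trip could stir medium and carry signals from irradiated cells to unirradiated ones. Shams would not reveal this, since they contain no irradiated cells. However, any such bystander staining should be weak beside the direct response to 10 Gy. Moving the apparent centre by half a millimetre would require about a millimetre of extra, comparably intense staining on just one side, which is implausible. Scatter and penumbra will soften the edges, but roughly symmetrically, and the film independently records the shape of the field.

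Replicating cells can also show γ-H2AX, although confluence reduces their number and they would not form a straight strip. DAPI reveals gaps in coverage that might mimic an edge, and scanning 3 mm beyond each side supplies ample background. The etched line travels with the cells, so carrying the dish cannot disturb their registration, while ordinary stitching errors are far smaller than the tolerance. Six dishes over three days reasonably sample setup variation.

None of these effects is likely to displace the intense strip enough to mislead the product team. With high confidence, the job can be run as it stands.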